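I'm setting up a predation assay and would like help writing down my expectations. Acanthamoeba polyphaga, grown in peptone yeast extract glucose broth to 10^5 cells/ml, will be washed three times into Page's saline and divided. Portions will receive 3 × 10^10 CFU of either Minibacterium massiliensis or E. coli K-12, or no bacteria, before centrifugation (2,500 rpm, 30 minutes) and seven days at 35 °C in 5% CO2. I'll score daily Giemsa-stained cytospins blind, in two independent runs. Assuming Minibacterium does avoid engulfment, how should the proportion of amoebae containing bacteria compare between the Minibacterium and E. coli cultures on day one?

The comparison depends on the amoebae still feeding after preparation, so I first considered whether washing, spinning and saline could stop them. Page's saline is a standard medium for keeping Acanthamoeba while it grazes on bacteria, and trophozoites tolerate ordinary centrifugation well. The spin also brings them into contact with their prey. Starvation does encourage encystment, but that develops over a day or more, whereas phagocytosis begins within minutes, and the E. coli culture has abundant food. Nearly all the amoebae would have to stop feeding to erase the contrast, which is unlikely by day one. If they did, your E. coli culture would reveal it.

Could they instead have eaten and digested all the E. coli before you look? Digestion takes only hours, but even a 10 ml portion would have about 30,000 bacteria per amoeba. At a rough rate of hundreds per amoeba per hour, plenty would remain, and vacuoles would keep being refilled.

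That excess does mean free bacteria will land on amoebae in the cytospin. This could blur the difference if you counted every overlap, but ingested bacteria typically sit within recognisable vacuoles. Make that your criterion, and gently rinse the sampled amoebae if the background is crowded.

I would write down that the proportion containing bacteria on day one will be much higher with E. coli than with Minibacterium. Expect most trophozoites in the E. coli culture to show bacteria in food vacuoles, and few or none in the Minibacterium culture, close to the no-bacteria control. That contrast would support avoidance of engulfment.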